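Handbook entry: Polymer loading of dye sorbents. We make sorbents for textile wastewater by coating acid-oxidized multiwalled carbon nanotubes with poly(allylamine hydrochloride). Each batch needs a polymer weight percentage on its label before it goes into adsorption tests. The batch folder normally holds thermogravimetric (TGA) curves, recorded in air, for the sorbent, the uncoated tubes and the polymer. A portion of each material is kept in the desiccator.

Take the label value from nitrogen elemental analysis. Oxidized tubes carrying a polyamine can apparently burn together with it, at temperatures that uncoated tubes withstand. TGA then books that carbon as polymer and can double or triple the apparent loading. Subtracting the uncoated curve does not help, because the extra burning happens only when the two materials are together.

1. Wash the sorbent free of loose polymer and any nitrogen-containing solvent or reagent, since all remaining nitrogen will count as coating.
2. Dry all three materials thoroughly, because water lowers their nitrogen percentages.
3. Submit replicates of the sorbent, its parent oxidized tubes and the polymer for CHN analysis. Send the same salt form used for coating, since counterions contribute mass.
4. Confirm that the nitrogen gain on coating is well above replicate scatter. Otherwise, the calculation will mostly reflect noise.
5. Calculate polymer wt% = 100 × (N_sorbent − N_tubes)/(N_polymer − N_tubes), using nitrogen mass percentages. Illustrative values of 2.0% for sorbent, 0.2% for tubes and 14.6% for polymer give 12.5% polymer. The other 87.5% is nanotubes.
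6. Compare with TGA. A loss far beyond this loading plus the uncoated tubes' contribution points to early burning of the support.
7. Measure the polymer in the supernatant and washes, and subtract it from the amount added. This provides an independent loading, which matters because step 5 assumes that binding leaves the polymer's composition, including its chloride content, unchanged.

Early burning has been inferred from limited evidence, so use steps 6 and 7 to judge this sorbent, and never apply a fixed correction factor. The nitrogen calculation cannot handle nitrogen-free coatings and is less precise on nitrogen-rich supports. TGA may serve if the sorbent itself shows demonstrably separate polymer and tube steps. Otherwise, until the CHN results arrive, record the mass loss and mark the loading as undetermined.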